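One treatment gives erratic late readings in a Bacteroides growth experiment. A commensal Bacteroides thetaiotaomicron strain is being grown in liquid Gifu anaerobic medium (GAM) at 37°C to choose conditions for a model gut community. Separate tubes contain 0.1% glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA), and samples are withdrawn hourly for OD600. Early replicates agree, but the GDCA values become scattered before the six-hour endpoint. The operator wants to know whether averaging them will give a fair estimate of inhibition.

A cuvette reading describes the culture only if the portion withdrawn is typical of the whole tube. GAM with 0.1% GDCA can gel little by little, which breaks that assumption and may eventually stop sampling altogether. The resulting error has no known size or direction. Averaging and blank correction will not remove it, and colony counts from the same material are also unreliable.

1. Tilt the suspect tubes and draw some culture into a pipette. If it drags, clumps or holds its shape, mark that series invalid. If it flows freely, investigate mixing and oxygen exposure.
2. Replace a thickened GDCA condition with 0.05% GDCA. This is the main remedy and should keep the culture measurable for six hours.
3. Retain 0.1% for the other three salts. Having a deoxycholate core does not make TDCA unusable in this broth. Even an organism that forms white precipitate on TDCA agar may give readable liquid cultures.
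4. Check all conditions over a complete run, both inoculated and sterile, testing flow every hour. Gel in sterile tubes points to the medium. Gel confined to inoculated tubes suggests acid production or bile salt hydrolysis. Lower any concentration that fails and check again.
5. Repeat the experiment with a bile-free culture and matching blanks. After subtracting the blanks, divide each treated OD600 by the control value for that hour and multiply by 100. Use viable counts to establish whether a low percentage reflects death.
6. Add cultures with each salt at roughly 1 mM if you need to compare their potency.
7. Move to an agar minimum inhibitory concentration test if GDCA must be at least 0.1%. The format for lactobacilli is MRS agar with about 0.1–0.75%, incubated anaerobically for five days. Bacteroides will need an agar suited to its growth.

Support for this fault is anecdotal, and its onset and mechanism are unsettled. It may not occur in other broths, so rely on step 4 for your own system.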